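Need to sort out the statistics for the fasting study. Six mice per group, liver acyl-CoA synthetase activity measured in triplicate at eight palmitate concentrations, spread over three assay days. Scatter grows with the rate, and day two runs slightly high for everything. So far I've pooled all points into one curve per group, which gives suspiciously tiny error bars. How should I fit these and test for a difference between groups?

Fit one curve per mouse, then compare the fitted parameters between groups with n = 6. Your error bars are tiny because pooling treats 144 measurements per group as independent, when they come from only six animals.

- Subtract blanks, normalize to protein and average the triplicates at each concentration.
- Fit the Michaelis-Menten equation by nonlinear regression. If the standard deviation rises roughly in proportion to the rate, weight by 1/Y² using predicted rates, which Prism calls relative weighting. Weights from individual triplicate variances are too noisy.
- Inspect each curve and its residuals. If rates fall at high palmitate, consider substrate inhibition or solubility. If they never approach a plateau, compare rates at a fixed concentration, because Vmax and Km will be poorly determined.
- Take logs of Vmax and apparent Km, and analyze each with group and assay day as factors. In R, this is lm(log(Vmax) ~ group + factor(day)). Logs turn a proportional day effect into a simple offset, so you can keep day two without rescaling it.
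- Exponentiate the group coefficient and its 95% confidence limits to report a fold change. Name Vmax as the primary outcome if capacity was your question, and plot every mouse, colored by day.

Before running this, check how the mice were distributed across days. The adjustment works when both groups appear on each day. If group and day coincide, no analysis can separate them, and you should rerun frozen aliquots with two mice per group per day, plus a pooled liver reference. If every mouse was measured on all three days, fit each complete daily curve and average its log parameters within mouse before a Welch t test.

A nonlinear mixed model with mouse as a random effect and day as a fixed effect is the better choice if individual curves are incomplete or split across days. With well-defined curves, it should give much the same answer.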